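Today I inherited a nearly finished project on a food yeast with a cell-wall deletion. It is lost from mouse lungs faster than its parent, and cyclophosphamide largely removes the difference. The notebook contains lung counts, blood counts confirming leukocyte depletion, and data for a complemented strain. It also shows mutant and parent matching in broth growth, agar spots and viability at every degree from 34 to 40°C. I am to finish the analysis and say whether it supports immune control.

My first question is whether the drug could have helped this mutant simply by cooling the animals. That becomes a concern when a strain copes at 37°C but falters at 38°C, since mice come near that each night and cyclophosphamide can leave them about 1°C colder. But the notebook shows equal growth and survival from 34 to 40°C, covering both cooled and active mice. There is no heat defect for cooling to relieve, so I have no reason to request a warmed group.

I can analyse this in the ordinary way. For vehicle and drug separately, I will take mean log10 parent burden minus mean log10 mutant burden. I will then estimate how much that deficit shrinks, using the strain-by-treatment interaction and its confidence interval, and check that complementation restores persistence in vehicle mice.

If those hold up, I will write that the results support immune control of the mutant. Cyclophosphamide acts broadly, so I will describe the effect without assigning it to a particular cell type.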